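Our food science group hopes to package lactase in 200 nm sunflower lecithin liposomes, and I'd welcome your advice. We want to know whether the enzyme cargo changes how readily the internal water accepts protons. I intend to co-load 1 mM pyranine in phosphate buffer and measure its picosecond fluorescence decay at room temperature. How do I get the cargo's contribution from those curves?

You need lactase-free liposomes with the same dye and buffer, and both batches must be cleared of outside pyranine on Sephadex G-25. Free dye can drown out a slower interior signal.

In POPC vesicles with 2 mM dye and succinate and magnesium buffer, the apparent transfer rate falls to about half of water's 9 ns⁻¹ without any cargo. Your lipid, size, loading and salts differ, so check for a similar drop before attributing anything to lactase.

Use 400 nm pulses, detect at 470 nm, and fit the opening decay with an adjustable rate and the instrument response. Treat dilute dye in water and a thin cell of lipid-free loading solution, at the interior pH, the same way. If water reads well under 9 ns⁻¹, correct the analysis first. If both solutions and the cargo-free liposomes stay near 9 ns⁻¹ after refiltering, the standard value will serve.

Any slowing could originate in the membrane or the enclosed solution, and you needn't resolve which. Take the cargo's contribution as the difference between your two filtered batches.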